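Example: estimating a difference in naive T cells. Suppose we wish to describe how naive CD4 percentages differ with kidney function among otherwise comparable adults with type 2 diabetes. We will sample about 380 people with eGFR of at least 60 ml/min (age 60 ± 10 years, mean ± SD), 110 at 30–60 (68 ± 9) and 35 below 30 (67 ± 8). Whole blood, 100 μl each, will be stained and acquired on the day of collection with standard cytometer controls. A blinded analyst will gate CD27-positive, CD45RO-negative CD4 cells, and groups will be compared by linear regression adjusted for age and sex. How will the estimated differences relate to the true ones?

We would expect the adjusted estimates to centre on the true differences between people of the same age and sex.

Age deserves a thought, because naive CD4 percentages fall over adult life and the group with preserved kidney function is seven or eight years younger. At a rough decline of a few percentage points per decade, that could contribute two or three points to an unadjusted comparison. However, age is measured accurately and is in the model, and the groups overlap widely, with many people in their sixties and seventies in each. Only departure from a straight-line age trend would escape adjustment, and gentle curvature over this range would probably leave a fraction of a point.

That is small beside sampling error. Assuming a residual SD of roughly 14 points, the 95% intervals would be about ±3 points for the middle group and ±5 for the lowest, each compared with the highest. The estimates should therefore be close to unbiased, with the least precision for the 35 people whose eGFR is below 30.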